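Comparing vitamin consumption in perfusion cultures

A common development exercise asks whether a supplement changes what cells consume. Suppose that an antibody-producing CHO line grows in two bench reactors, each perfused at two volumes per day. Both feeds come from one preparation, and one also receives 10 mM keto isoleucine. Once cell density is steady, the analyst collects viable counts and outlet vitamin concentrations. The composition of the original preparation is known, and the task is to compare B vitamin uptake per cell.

A common origin does not guarantee equal feeds. At this dose, keto isoleucine may remove over half the riboflavin before the medium enters a reactor. Thiamine, although it forms adducts at culture temperature, remains essentially undepleted.

Begin by quantifying riboflavin in both finished feeds, using standard addition to account for ion suppression. Repeat on cell-free portions kept under actual storage and culture conditions. Then calculate

q = D × (Cin − Cout)/Xv,

where D is perfusion rate, Xv is viable cell density, and both concentrations are measured for the reactor concerned. Deduct any chemical loss rate within the vessel from the numerator.

The inlet value matters most. As an arithmetic example, assuming an inlet of 10 units when only 4 arrive and 2 leave inflates uptake fourfold.

Where the feeds differ, restore riboflavin, confirm it by assay, and see whether the culture's response changes before crediting the keto acid. The size of the loss is poorly established and its biological effect is unknown, so no fixed correction can replace measurement.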